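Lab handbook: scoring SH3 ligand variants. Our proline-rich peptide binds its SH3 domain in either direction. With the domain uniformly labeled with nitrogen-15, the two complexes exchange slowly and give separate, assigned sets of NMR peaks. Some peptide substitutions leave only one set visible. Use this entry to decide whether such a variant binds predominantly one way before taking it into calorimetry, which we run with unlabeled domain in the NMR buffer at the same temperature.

1. Confirm the label on the sample sheet. A vanished peak can mislead when a protein carries a fluorescent dye, because the dye may destabilize one orientation and exaggerate a weak substitution. Nitrogen-15 adds no bulky group, so these populations carry over to unlabeled protein without a separate comparison.
2. Saturate the domain with peptide and let it equilibrate, so that free domain is not mistaken for a second complex.
3. Integrate several resolved peak pairs with similar linewidths. Overlap and unequal relaxation can distort individual volumes.
4. For each pair, divide the volume for the desired orientation by the sum of both volumes. Average across residues and report the spread, which shows how consistent the estimate is.
5. Where the second peak is missing, use the noise at its expected position and its expected linewidth to set an upper limit. A small population can lie below detection.
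6. If that limit is low enough for your experiment, accept the variant and proceed to calorimetry.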